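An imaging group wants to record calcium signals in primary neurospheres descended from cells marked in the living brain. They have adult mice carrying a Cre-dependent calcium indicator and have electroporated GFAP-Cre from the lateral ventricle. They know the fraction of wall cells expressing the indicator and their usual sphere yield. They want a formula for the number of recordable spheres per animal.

A sphere inherits its indicator from its founding cell. Recordable yield is therefore S × p, where S is spheres per mouse and p is the labeled fraction of founders. The labeled fraction of wall cells cannot substitute for p, because adult ventricular electroporation mainly reaches the ependymal layer and essentially misses founders. Its targets form only short-lived clusters of 5-10 cells. Thus p stays near zero, despite the GFAP promoter or an eight-week chase. Activate the indicator with GFAP-CreERT2 and tamoxifen instead, then measure p among full-sized spheres.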